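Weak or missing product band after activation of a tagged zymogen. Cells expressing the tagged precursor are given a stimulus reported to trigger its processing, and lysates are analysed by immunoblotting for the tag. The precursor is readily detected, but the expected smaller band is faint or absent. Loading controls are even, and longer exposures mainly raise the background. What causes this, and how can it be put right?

Most often, only a small fraction of the zymogen is activated, and the product is short-lived. Run a known activator or protease-treated lysate as a positive control, and probe for a downstream substrate. Substrate cleavage without a product band suggests that the product is being lost or missed.

1. Processing is limited or transient. Sample from 15 minutes to 24 hours, titrate the stimulus and check whether priming is required. Adding 10 µM MG132 for the last few hours can reveal an unstable product, although it may also affect activation.
2. The tag is removed. It may leave with a tiny propeptide or be trimmed off. Use an antibody against the mature enzyme, or move the tag.
3. The product is discarded. Active enzymes may be secreted, insoluble or inside detached cells. Collect floating cells, precipitate serum-free medium with TCA, and lyse directly in SDS buffer.
4. The fragment passes through the membrane. Below about 20 kDa, use a Tricine gel, 0.2 µm PVDF and a shorter transfer.

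If the precursor falls after stimulation, start with the last three. If it holds steady and the substrate stays intact, work on the stimulus and test whether the untagged protein activates. Where the band remains too faint, enrich by immunoprecipitation or use an activity assay with a catalytically dead control.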